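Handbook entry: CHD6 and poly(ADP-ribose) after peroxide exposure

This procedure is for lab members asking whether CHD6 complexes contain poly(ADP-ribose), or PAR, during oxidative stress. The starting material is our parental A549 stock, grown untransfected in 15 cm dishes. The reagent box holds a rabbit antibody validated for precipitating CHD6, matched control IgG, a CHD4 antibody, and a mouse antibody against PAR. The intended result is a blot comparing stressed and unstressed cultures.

Use ordinary co-immunoprecipitation. CHD6 undermines this assay when it is overexpressed, because the excess suppresses PAR formation and makes capture on biotin-PAR beads necessary. These cells carry only their native amount, so that concern does not apply.

1. Expose cultures to 5 µM PARG inhibitor for one hour, with or without 1 mM peroxide. Peroxide triggers synthesis, and the inhibitor preserves the product.
2. Extract in cold NP-40 buffer containing protease, PARP and PARG inhibitors, so that polymer levels stay as they were at harvest. Sonicate briefly and clear.
3. Reserve some lysate, since the input documents how much protein and PAR were available.
4. Incubate equal portions with CHD6 antibody, IgG, or CHD4 antibody at 4°C, and collect on protein A/G beads. IgG measures background, while CHD4 serves as a known binder.
5. Wash, elute in hot SDS buffer, and probe for PAR and each target, because a failed precipitation also gives an empty lane.
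6. Score peroxide-dependent PAR above the IgG level as association. Avoid calling it direct binding, as other proteins come down in the same complexes.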